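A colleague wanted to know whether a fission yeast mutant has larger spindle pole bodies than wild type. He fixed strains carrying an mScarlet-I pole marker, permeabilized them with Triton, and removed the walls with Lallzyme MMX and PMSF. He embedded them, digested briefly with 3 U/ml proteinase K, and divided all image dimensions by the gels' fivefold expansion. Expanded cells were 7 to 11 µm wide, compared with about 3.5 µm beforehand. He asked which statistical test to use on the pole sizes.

The sizes are not ready for testing. His cells expanded only two- to threefold, so dividing by five understates dimensions by a variable amount and could create a strain difference.

The likely cause is PMSF. Lallzyme carries protease activity that appears to complete homogenization when proteinase K is minimal. He should leave it active and protect the tag by other means. Support for this is qualitative, so he should keep one inhibited aliquot as a check.

1. Fix for 10 minutes in 3.2% paraformaldehyde and 0.1% glutaraldehyde. Wash in PBS, then twice in citrate/phosphate buffer, pH 5.8, containing 1.2 M sorbitol.
2. Incubate about 6 OD units in 1 ml of that buffer with 100 mg/ml Lallzyme for two hours at 30°C. **Omit both PMSF and Triton.** Early detergent followed by Lallzyme costs roughly a third of the signal. Verify the dose for the lot, since 10 mg/ml is also used.
3. Wash twice in PBS with 1.2 M sorbitol, anchor overnight in that solution with 0.1 mg/ml Acryloyl-X, and wash.
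4. Cast the gel with **0.05% fresh glutathione** to limit radical damage.
5. Assay proteinase K on casein, reading released tyrosine with Folin reagent at 660 nm against tyrosine standards. Divide the target dose by the active fraction.
6. Digest at 3 U/ml effective activity for 30 minutes at 37°C in 50 mM Tris, pH 7.5, 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl. Expand in water.
7. Confirm roughly fivefold increases in cell width and nuclear diameter in both strains. Hourglasses indicate residual wall, small cells at the gel bottom suggest insufficient proteolysis, and fuzzy borders suggest uneven expansion. Use the lowest proteinase K dose that gives uniform cells.

He can then rescale by each gel's cellular expansion factor and compare means from independent cultures, for example with Welch's t-test.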